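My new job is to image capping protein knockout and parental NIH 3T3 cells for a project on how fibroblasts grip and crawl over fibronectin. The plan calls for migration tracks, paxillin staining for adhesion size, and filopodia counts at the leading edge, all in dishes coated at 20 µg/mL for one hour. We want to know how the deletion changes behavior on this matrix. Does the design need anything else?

With these cells, the coating becomes a trap when someone asks whether losing capping protein can induce filopodia at all. The knockouts make plenty on bare glass or poly-L-lysine, but on fibronectin they build extra stress fibers and focal adhesions instead. A general negative drawn from fibronectin alone would be wrong.

Our question, though, is how they adhere to and move on fibronectin. Whatever that matrix does to them is the result we want. If they crawl over it with large adhesions and few filopodia, that is an accurate description of their behavior there. Counts from glass would answer a question this project isn't asking.

The comparison I need is therefore the one already planned, knockout against parental on the same coating. I'll prepare the dishes together, hold serum and plating time constant, and analyze both lines with the same settings. I'll describe speed, adhesion size and filopodia number as measurements on fibronectin. The design stands, and I'm going ahead with the one coating.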